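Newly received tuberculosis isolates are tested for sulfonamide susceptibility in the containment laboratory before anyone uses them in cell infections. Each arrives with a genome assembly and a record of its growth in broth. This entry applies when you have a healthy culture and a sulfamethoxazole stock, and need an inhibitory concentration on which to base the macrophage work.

Most people would run one dilution series in 7H9. That medium lacks the vitamin B12 that macrophages seem to supply, so it can greatly understate activity against some isolates.

1. Inspect metH for truncations, such as the one in CDC1551. When MetH is defective, B12 silences the remaining methionine synthase, MetE, apparently stranding folate in its methylated form and sensitizing cells to sulfonamides.
2. Add a MetH-intact reference, because defective isolates alone exaggerate general activity.
3. Measure MICs with no supplement, with B12, and with B12 plus 1 mM L-methionine. Begin at 1 µM light-protected cyanocobalamin and increase it until the MIC plateaus, since the starting amount may not give the full effect.
4. Require drug-free growth in every condition, because B12 alone can starve defective cells.
5. Divide the unsupplemented MIC by the B12 MIC. Intact strains should stay near one, while defective strains may far exceed ten. Persistence with methionine makes simple starvation unlikely.
6. Verify both genotypes by colony counts in serum-fed macrophages, because the evidence covers few strains.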